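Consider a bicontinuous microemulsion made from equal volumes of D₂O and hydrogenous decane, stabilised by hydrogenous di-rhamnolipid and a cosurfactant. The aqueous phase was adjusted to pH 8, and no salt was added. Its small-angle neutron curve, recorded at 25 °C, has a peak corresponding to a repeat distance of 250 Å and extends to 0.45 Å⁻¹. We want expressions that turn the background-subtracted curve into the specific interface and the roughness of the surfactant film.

Charged, unsalted di-rhamnolipid may leave no Porod region. One blurred step gives q⁴I = Kexp(−q²t²). Hydrated headgroups probably add a film term, giving roughly (K + Bq²)exp(−q²t²). For small Bq²/K, this mimics a squared roughness of t² − B/K, so fitted roughness falls. Excess intensity can also inflate K, and hence S/V = πφ(1−φ)K/∫q²I dq.

Therefore, test whether q⁴exp(q²t²)I plateaus, and compare S/V with the geometric estimate 14φ(1−φ)/d. With oil fraction φ = 0.5 and d = 250 Å, that is 0.014 Å⁻¹. Much more suggests inflation. Report S/V and t as apparent given a plateau, and otherwise withhold them.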